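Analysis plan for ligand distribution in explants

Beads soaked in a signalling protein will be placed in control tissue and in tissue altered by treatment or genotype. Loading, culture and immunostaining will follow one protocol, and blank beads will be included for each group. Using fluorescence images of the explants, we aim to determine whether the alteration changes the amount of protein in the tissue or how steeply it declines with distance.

The standard analysis excludes the bead and compares tissue at a single late time, which assumes that equally loaded beads stay equal. Altered tissue can deplete its source, so even an initially enhanced gradient may finish below control.

We will instead fix groups in parallel at one, two and four hours, adjusting this window after a pilot because evidence across ligands and tissues is sparse. Source intensity will be taken from a thin band immediately inside each bead's edge at a shared, unsaturated exposure. Tissue will be sampled in 10 µm rings to about 200 µm. Measurements will be blank-subtracted and scaled to one common reference.

The first analysis will be a two-way ANOVA of source intensity by group and time, with confidence intervals. Profile areas and decay slopes, from a model chosen by its residuals, will count as evidence about tissue only where sources match. Otherwise, we will report depletion and use earlier, matched times, or state that the effects are confounded if none exist. We will not normalise to final source intensity, since gradients also reflect previous release.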